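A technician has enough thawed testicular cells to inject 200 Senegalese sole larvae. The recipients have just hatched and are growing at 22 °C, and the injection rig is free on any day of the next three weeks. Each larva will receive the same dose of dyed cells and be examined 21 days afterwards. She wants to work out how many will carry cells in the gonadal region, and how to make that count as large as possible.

The usual choice is the youngest injectable larva, but immature immunity does not ensure that the gonad takes up cells. A positive requires survival, with probability s, and then incorporation, with probability p. Expected positives therefore equal 200 × s × p.

As metamorphosis starts, p is roughly a quarter, compared with about a tenth or less well before or afterwards. Waiting for that stage has no evident cost in s, so the product more than doubles, to around 50 × s. She should therefore stage daily and inject at that onset, near day 10 and 5.2 mm. The exact peak remains uncertain, which injections on flanking days could help resolve.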